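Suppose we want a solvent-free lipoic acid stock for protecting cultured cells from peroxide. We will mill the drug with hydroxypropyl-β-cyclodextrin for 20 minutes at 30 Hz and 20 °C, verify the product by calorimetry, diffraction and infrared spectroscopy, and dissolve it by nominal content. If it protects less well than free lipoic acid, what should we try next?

Begin with how little the verifications differ, for each depends on the starting solid having changed. Checks that rest on one step inherit its ambiguities. In studies of protein export, several cargoes freed from the same tether cannot prove that transport has slowed, since the delay may lie in their release.

Here, all three instruments can accept a powder that has lost drug along with its crystals. The stock would be too dilute, and we might wrongly decide that cyclodextrin keeps lipoic acid out of cells.

Limited evidence shows that even short, thermostated milling can cost about 40% of this drug, probably through local heating and shear. The next experiment is therefore a content assay. Sonicate several portions in equal volumes of methanol and water, filter, and run HPLC at 215 nm alongside an unmilled mixture. If the loss is substantial, try spray-drying or freeze-drying, since adding more powder also adds cyclodextrin and any breakdown products. Then repeat the comparison at equal assayed concentrations.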